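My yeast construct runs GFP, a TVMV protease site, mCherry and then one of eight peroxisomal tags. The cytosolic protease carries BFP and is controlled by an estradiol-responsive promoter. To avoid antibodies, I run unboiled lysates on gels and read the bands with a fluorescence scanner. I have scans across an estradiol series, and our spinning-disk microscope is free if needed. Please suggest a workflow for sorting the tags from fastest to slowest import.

The customary analysis counts full-length protein as imported, but this assumes that cutting stops at the peroxisomal membrane. Peroxisomes admit folded proteins with bound partners, so your protease can probably enter on the reporter and finish the job inside. A scanner cannot tell those fragments from ones made in the cytosol, and a tenfold difference could disappear.

Follow GFP by microscopy, since it is the part that cleavage separates from your tag. It remains in whichever compartment it was released.

1. Dilute overnight cultures 50-fold into synthetic glucose medium across your estradiol series, and shake for six hours at 30 °C. Use BFP to verify matched protease levels.
2. Include controls. GFP should be punctate in a protease-free strain, and a cytosolic pool there signals incomplete or saturated import. It should be diffuse without the tag or the import receptor.
3. Image live cells with a 100× objective, keeping settings constant and pixels unsaturated.
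4. Draw peroxisome masks from mCherry, subtract background, and compute B as mean GFP within the masks divided by mean cytosolic GFP.
5. Convert concentration to amount with f = Bv/(Bv + 1 − v), using v ≈ 0.0085 for the peroxisomal portion of cell volume. Even B = 10 corresponds to only about 8% imported. If peroxisome abundance changes, recalculate v as mean organelle volume times number per unit cell volume.
6. Select one protease level that leaves quantifiable GFP on both sides of the membrane, and sort by descending f. The quickest tags may need full induction to separate.

The fractions are estimates, because peroxisomes approach the diffraction limit and the formula treats everything else as cytosol. The order holds if strains share v.

Keep the scans as evidence of protease activity. Protease entry has not been observed directly, but a full-length share well below f would support cleavage after import in your system.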